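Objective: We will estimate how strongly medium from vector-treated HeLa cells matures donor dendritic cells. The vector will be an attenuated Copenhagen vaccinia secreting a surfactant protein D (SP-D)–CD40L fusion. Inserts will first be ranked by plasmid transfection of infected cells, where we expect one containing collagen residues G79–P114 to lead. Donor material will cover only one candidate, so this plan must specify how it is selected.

We will build the collagen-free linker virus as well as the screen leader before using any donor cells. Under pH5R at the thymidine kinase locus, G79–P114 fusions win the plasmid screen but yield less protein as recombinants, leaving much weaker medium. Advancing the leader alone could therefore understate the maturation achievable.

Both vectors will infect identically seeded HeLa cultures at a multiplicity of 0.1. After 48 hours, we will assay CD40 activation and immunoblot the secreted fusion. The recombinant with the more active medium will supply the dendritic cell experiment.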